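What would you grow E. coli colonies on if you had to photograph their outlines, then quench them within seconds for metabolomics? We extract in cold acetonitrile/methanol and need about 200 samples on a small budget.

I'd use 25 mm, 0.2 µm polycarbonate track-etched membranes laid on agar, with one spotted colony per membrane. They're smooth enough for crisp outlines, carry over little medium, and lift straight into solvent in a couple of seconds. To save money, cut 47 mm discs into quarters, so one pack of 100 covers your samples, blanks and pilots.

Autoclave the pieces between sheets of filter paper and lay them shiny side up, four to six per plate, evenly spaced. Use defined medium such as M9 glucose if you can, since LB gives a heavy background. Spot 1 µL of culture at an OD600 of about 0.1. Photograph on the agar with a fixed camera, a scale and oblique light against a dark background, taking out one plate at a time so the rest stay warm.

Drop each membrane into 1 mL of 40:40:20 acetonitrile, methanol and water at -20°C in a polypropylene tube, vortex immediately, and extract cold for 15 minutes. If nucleotides matter, include 0.1 M formic acid for faster enzyme inactivation, then neutralize with ammonium bicarbonate after a few minutes. Remove the membrane, spin cold, and store the supernatant at -80°C. Don't rinse the colonies, because that changes metabolite pools within seconds.

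Nylon is the best alternative, often cheaper and well established for filter culture metabolomics. Choose it if polycarbonate is too fiddly or gives background peaks, though it holds more medium and shows pale colonies less clearly. Avoid nitrocellulose, mixed cellulose ester and cellulose acetate, which can soften or dissolve in your solvent. Cellophane is cheapest, but needs boiling and rinsing first and tends to curl.

Before committing, run a few colonies on polycarbonate and nylon alongside uninoculated membranes incubated on the same agar, to check signal and carryover. Pool colonies if the signal is weak. Check the outlines too, since motile cells can move on a membrane even over 1.5% agar. If they're lopsided and variable, use a nonmotile ΔfliC background for all strains, provided flagella aren't part of your question. For the main run, randomize harvest order and normalize to pellet protein or sister colony biomass, since outline area misses differences in thickness.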